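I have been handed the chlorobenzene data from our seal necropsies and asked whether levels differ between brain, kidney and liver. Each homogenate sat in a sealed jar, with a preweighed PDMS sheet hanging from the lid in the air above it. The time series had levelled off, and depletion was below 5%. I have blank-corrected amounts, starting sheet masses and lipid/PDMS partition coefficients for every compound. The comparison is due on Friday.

These numbers arise as volatile compounds leave the tissue, cross the air and dissolve in the polymer. Could anything else have carried them in? Sheets touching homogenate absorb contaminant-bearing lipid, in amounts that differ by organ, so each then needs correcting by its own weight gain. But ours hung above the tissue, and tissue lipids do not evaporate, so there is nothing to correct. I will divide each amount by its sheet's starting mass, multiply by the partition coefficient and compare organs within each seal as usual.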